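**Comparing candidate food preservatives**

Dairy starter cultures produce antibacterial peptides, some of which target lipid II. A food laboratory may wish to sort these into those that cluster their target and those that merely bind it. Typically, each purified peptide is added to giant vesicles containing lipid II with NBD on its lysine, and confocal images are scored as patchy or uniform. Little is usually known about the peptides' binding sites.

Such images arise from the distribution of the dyed lipid, so they report only what a peptide does to that modified molecule. A peptide that ignores the stem can gather it normally. One that engages the stem may be hindered by the dye and score as uniform, although it clusters the natural lipid. The screen can therefore end up sorting candidates by their tolerance of the label. Neither a micelle structure nor a flexible lysine side chain excludes this.

For unmapped peptides, label the remote end of the undecaprenyl chain. Phosphorylate omega-azido undecaprenol, build it into lipid II with MraY, MurG, UDP-MurNAc-pentapeptide and UDP-GlcNAc, and couple NBD-alkyne under copper catalysis. Score vesicles containing about 0.4 mol% of the purified product against untreated ones.

Patches alone do not prove that peptides oligomerise, so follow up without dye. Mix separately nitrogen-15- and carbon-13-labelled peptide and measure transfer between them by solid-state NMR, keeping native lipid II at 0.5 mol% to limit crowding. Include membranes without lipid II. How often the lysine label misleads is unknown, and running both probes will reveal disagreements within a given panel.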